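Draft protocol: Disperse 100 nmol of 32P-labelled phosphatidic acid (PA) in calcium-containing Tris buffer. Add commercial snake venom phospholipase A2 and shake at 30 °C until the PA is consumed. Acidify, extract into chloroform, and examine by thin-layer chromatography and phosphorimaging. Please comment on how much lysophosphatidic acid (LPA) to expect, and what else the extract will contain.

Comments: The draft uses a biological catalyst and watches just one atom of the substrate. Preparations that act on a second group make additional products, easily counted as the intended one. Dimethyl disulfide offers a chemical example: meant to add across a double bond, it mostly displaces an adjacent acetate when one is present.

Here the second susceptible group is the labelled phosphate. Commercial bee venom phospholipase can produce monoglyceride, probably because accompanying phosphatase strips newly formed LPA. A snake preparation might do likewise, though that needs testing. Since monoglyceride is unlabelled and free phosphate washes out, even one perfect spot would not demonstrate complete recovery, or a mixture of only LPA and fatty acid. Treat 100 nmol as a ceiling, and add these steps.

1. Sample a pilot digest over time, alongside an enzyme-free tube.
2. Count the input and both phases, separating aqueous LPA from phosphate with butanol.
3. Subtract control phosphate counts from digest phosphate counts, and divide by input to obtain the fraction dephosphorylated.
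4. Run a second plate in hexane/diethyl ether/acetic acid, 60:40:1, with monoglyceride, diglyceride and fatty acid standards, and stain with primuline.
5. If monoglyceride builds up, reduce the time or enzyme, and measure recovered LPA by phosphate assay.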